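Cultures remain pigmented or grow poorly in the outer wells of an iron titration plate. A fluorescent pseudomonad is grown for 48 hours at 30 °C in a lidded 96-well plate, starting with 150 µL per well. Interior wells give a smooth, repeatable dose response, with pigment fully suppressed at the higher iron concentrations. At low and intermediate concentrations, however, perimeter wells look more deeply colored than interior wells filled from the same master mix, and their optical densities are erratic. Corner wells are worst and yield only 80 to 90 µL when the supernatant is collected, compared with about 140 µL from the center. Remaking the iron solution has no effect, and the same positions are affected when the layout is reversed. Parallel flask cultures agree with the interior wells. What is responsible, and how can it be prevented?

Evaporation from the perimeter wells is responsible. The corners lose 40 to 47% of their volume, against about 7% in the center, which alone concentrates pigment roughly 1.6-fold relative to interior wells. Rising salt concentrations and altered aeration also disturb growth and pigment production, while changing menisci and lid condensation make optical densities erratic. The interior results, backed by the flasks, can be trusted.

Use only the inner 60 wells, and fill the outer 36 with 200 to 300 µL of sterile water. Incubate the lidded plate in a loosely closed box with wet towels, away from the incubator fan. Keep blanks in the interior and randomize treatment positions so that any remaining gradient cannot mimic an iron response.

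If all 96 wells are needed, use a plate with a water-filled moat, or a gas-permeable membrane together with humidification. Avoid airtight seals, because oxygen limitation changes both growth and pyoverdine production. For incubation inside a reader, use a humidity cassette if one is available.

Check the fix by running one intermediate iron concentration across a plate for 48 hours, aiming for volume loss below 10% and no positional trend. If the second ring still drifts, use the central 32 wells or flasks. Exclude the existing perimeter data, since a volume correction cannot undo the altered growth.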